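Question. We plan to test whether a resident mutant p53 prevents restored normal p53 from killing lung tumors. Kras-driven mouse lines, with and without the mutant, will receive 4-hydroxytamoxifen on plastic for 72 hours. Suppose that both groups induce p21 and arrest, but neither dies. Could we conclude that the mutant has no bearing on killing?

Model answer. Failed activation is the obvious objection, but p21 induction and arrest answer it. The weakness is a broad negative drawn from one simplified condition, which may never call on the factor being tested. A mold's regulator can similarly seem unnecessary for compounds on rich agar, though leaner agar shows that they need it.

Here the monolayer leaves the mutant no death to block, so any protection would be missed. The conclusion does not follow.

Restored p53 can kill these lines in Matrigel, as in tumors, while merely arresting them on plastic. The cause is unknown and the record across labs is mixed, so check directly. Embed both groups in 3:2 Matrigel and medium, treat after 48 hours, and keep monolayers for comparison. Measure dead fraction and cleaved caspase-3 against vehicle at 72 hours, and compare genotypes only once the mutant-free lines show apoptosis.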